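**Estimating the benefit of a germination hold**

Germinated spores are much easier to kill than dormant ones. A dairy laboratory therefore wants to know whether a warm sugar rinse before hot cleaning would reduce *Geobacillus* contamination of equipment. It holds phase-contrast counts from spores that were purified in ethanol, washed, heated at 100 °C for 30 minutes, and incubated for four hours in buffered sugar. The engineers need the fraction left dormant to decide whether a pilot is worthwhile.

These counts cannot support the decision. Ethanol and heat each activate *Geobacillus* spores, but heating after ethanol leaves about 5% or fewer germinating in sugar, however well they were washed. The laboratory could reject a useful rinse because of its own sample preparation. The fraction must be measured again after a single activation.

1. Grow three independent spore crops at 55 °C for four days. Harvesting at one or two days, or a 5 °C shift, can remove the response, and week-old cultures may stop responding to lactose.
2. Wash each crop in water and divide it into four. Give one portion 50% ethanol for one hour at 25 °C, then four water washes and no heat. Give another 100 °C for 30 minutes, then ice. These two supply the estimate. As controls, leave the third untreated and give the fourth ethanol followed by heat.
3. Incubate each at 55 °C in buffer with and without 100 mM glucose, usually a stronger germinant than lactose. Include the intended rinse sugar if it differs.
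4. Examine 100–150 spores at zero and four hours. If a fraction p of n spores is dark or grey, the dormant fraction is 1 − p, with standard error √[p(1−p)/n]. Report p under about 5% as below quantification.
5. Plate unresponsive portions on rich agar, since spores that ignore sugar may still grow.
6. Once a treatment responds, use it for a time course to choose the length of the hold.

Give the engineers the dormant fraction together with the activation used. Include the untreated result, because spores on equipment may not be activated at all. The treatment interaction is known from only a few strains in buffer, so any benefit in the presence of milk residues needs its own test.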